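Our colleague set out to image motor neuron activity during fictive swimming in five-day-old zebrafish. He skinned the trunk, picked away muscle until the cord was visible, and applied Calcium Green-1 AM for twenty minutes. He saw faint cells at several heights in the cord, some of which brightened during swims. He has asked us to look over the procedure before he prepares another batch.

Stop dissecting once the skin is off, and leave the dye on the intact muscle for a full hour. Uptake is thought to occur through peripheral motor axons. Picking away muscle may sever them, harming both loading and nerve recording, and a bare cord gives interneurons access to dye. Twenty minutes may also explain the faintness. These risks are reasoned from the anatomy and likely mechanism, and have not been quantified.

1. Make the stock from 50 µg of Calcium Green-1 AM and 20 µL of Pluronic F-127:DMSO (1:4).
2. Dilute it 1:50 in Ringer's to reach about 40 µM.
3. Anesthetize in 0.02% tricaine and lift the skin from both sides of the midbody without tearing muscle.
4. Incubate in dye for sixty minutes under a lightproof cover, then rinse thoroughly.
5. Immobilize with 0.1 mM α-bungarotoxin and wash away the tricaine.
6. Record a motor nerve at an intermyotomal cleft while imaging at about 20 Hz. Widefield optics with a 20× or 40× dipping objective will do.
7. Subtract background and compute ΔF/F = (F − F0)/F0, where F0 is the mean of about ten resting frames. Try a 10% activity threshold and compare it with the noise between swims.

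Most local motor neurons should be labeled, with little sensory uptake. Around a third of labeled cells may stay quiet in an episode, though this varies widely, so silence need not mean failed loading.

The evidence for selectivity is slim and assumes that Calcium Green distributes like Rhod-2. To verify it, load Rhod-2 AM the same way in fish with GFP-labeled motor neurons, where Calcium Green would overlap with GFP. Expect dye in a little over four fifths of GFP cells, and no GFP in about one dyed cell in twenty. Reserve Rhod-2 for this check, since its calcium responses are weak. Ventral position and swim-locked activity alone cannot prove identity, so use genetic labeling if every cell must be certain.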